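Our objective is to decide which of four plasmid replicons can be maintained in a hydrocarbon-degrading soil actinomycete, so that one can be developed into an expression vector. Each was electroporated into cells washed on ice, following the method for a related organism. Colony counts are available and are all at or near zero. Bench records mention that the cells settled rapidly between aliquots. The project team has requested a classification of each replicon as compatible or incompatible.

Classification will be deferred until DNA delivery is shown to be adequate. An empty plate cannot distinguish failed replication from failed entry. Rapid settling suggests that the cells had clumped, which cold washing can induce and which probably limits uptake of every plasmid.

We will first inspect the suspension microscopically and compare ice-cold with room-temperature washes on paired halves of independent cultures. Both halves will be adjusted to one density, cooled equally just before pulsing, and given the same plasmid, preferably one known to establish in this host. Efficiency will be the colony count divided by the product of DNA mass in micrograms and the proportion plated. This check is necessary because the advantage of warmer washes has not been established across species.

All four replicons will then be retested in shared batches prepared at the temperature giving better dispersion and yield. Compatibility will require blank no-DNA controls, PCR confirmation and recovery of intact plasmid after subculture. Negative colony PCRs will be repeated. A replicon yielding nothing will be recorded as unresolved unless another plasmid transforms that batch well.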